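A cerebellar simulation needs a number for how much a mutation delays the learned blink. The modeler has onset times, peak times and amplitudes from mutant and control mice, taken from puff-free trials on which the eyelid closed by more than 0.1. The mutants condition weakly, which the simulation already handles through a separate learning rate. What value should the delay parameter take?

Subtracting group means risks counting weak learning twice, because small random movements also exceed 0.1. If they form a fraction f of detections, then

`observed mean = true mean + f × (random mean − true mean)`.

Poor learners have larger f, so their onsets and peaks shift further. Since the intruders are small, comparing at equal amplitude reduces this bias. Plot amplitude against latency, confirm that the genotypes overlap in size, and fit individual trials:

`latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Use the genotype coefficient. Simulate the unadjusted value too, since adjustment can absorb real delay.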